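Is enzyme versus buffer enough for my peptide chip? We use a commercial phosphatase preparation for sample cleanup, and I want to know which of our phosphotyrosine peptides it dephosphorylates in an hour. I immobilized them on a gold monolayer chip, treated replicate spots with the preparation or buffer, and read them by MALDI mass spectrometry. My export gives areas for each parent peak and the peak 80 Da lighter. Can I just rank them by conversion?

Yes, go ahead. The buffer comparison becomes ambiguous when activity is inferred from lost antibody staining, because enzyme sitting on a peptide can hide a phosphate that is still there. Your instrument detects the product itself: the peak 80 Da below the parent is the dephosphorylated peptide. Protein merely binding to a spot cannot create that peak, so you have no need for urea stripping or staining for retained enzyme.

For each spot with adequate signal, calculate conversion as product area/(product area + parent area). Average the replicates, report their spread, and compare with the same peptide in buffer. That comparison accounts for unphosphorylated material left from synthesis or formed during measurement. Then rank by the increase over buffer.

The two forms may ionize differently, so calibrate with known mixtures if you need exact percentages or want to separate close neighbors. Peptides that have gone to completion are tied at this time point. You can report the result as dephosphorylation of these immobilized peptides by your preparation in one hour.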